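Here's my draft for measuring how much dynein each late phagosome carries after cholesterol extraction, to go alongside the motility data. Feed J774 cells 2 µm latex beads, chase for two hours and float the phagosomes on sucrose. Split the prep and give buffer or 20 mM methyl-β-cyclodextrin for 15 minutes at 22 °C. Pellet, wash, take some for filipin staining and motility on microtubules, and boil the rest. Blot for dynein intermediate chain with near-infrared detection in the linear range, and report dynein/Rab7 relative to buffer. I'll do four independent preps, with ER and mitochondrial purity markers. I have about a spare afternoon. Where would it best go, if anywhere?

The quantity wanted is dynein per phagosome, and dynein/Rab7 measures it only if Rab7 per phagosome is unchanged by the treatment. Rab7 is a reasonable marker of late phagosomes, but it is held in the membrane by lipid anchors, and 20 mM methyl-β-cyclodextrin substantially alters that membrane. Some Rab7 could be released and lost in the wash. Rab7 also helps recruit dynein through RILP, so the two could leave together. If each fell by half, the ratio would stay at one, and reduced motility might be blamed on motor organisation when motors had actually been lost. Loss of Rab7 alone would look like a gain of dynein. Neither outcome is certain, but the draft cannot distinguish them from the simple readings.

The other concerns are better covered. Splitting one preparation matches phagosome age and starting composition, and treating after isolation excludes changes in cellular trafficking or synthesis. Filipin confirms extraction, the purity markers address the likeliest organelle contaminants, and linear detection supports quantitative comparison. Four independent preparations supply real replication, although repeating the experiment cannot remove a bias in its denominator.

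Loading equal volumes would not solve the problem, because recovery through pelleting and washing may differ between the arms. Total protein or another membrane marker could also change with extraction. The latex beads, however, are unaffected by cyclodextrin, each phagosome generally contains one, and at 2 µm they are easily counted.

The afternoon should therefore go to bead counting. Take a small aliquot of each sample after the final wash and before boiling, count it in a haemocytometer, and load equal bead numbers. Report dynein per bead relative to buffer, with Rab7 per bead measured separately on the same blots. If Rab7 per bead holds steady, the original ratio can stand as supporting evidence. If it changes, drop the ratio and report the Rab7 change as a result in its own right, using dynein per bead to interpret the motility.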